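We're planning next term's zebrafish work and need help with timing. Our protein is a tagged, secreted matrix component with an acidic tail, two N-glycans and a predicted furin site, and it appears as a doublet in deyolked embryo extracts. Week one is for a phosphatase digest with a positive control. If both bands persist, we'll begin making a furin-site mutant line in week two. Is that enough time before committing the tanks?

Months of work would hang on one negative result, obtained while the protein still wears a second kind of modification. Negatives of that sort are weaker than they look. What is left on the chain may prevent the targeted group from coming off, or may let it come off without any visible change in migration.

In your schedule, the glycans are left on and phosphate is the target. Any resulting error would push you toward furin, and you could raise a line to adulthood only to find both bands still there. The positive control would give no warning, since it reports only enzyme activity.

A week can be enough, provided that it includes phosphatase treatment of deglycosylated extract. Two bands of an N-glycoprotein may merge with PNGase F plus phosphatase when neither does the job alone. This is known from very limited work on a Golgi protein, and its basis is unresolved, so treat it as a possibility in fish.

Collect enough embryos to divide one extract among mock, two single digests and the double digest. Keep protease inhibitors in and phosphatase inhibitors out. Denature every portion, counter the SDS with nonionic detergent, and remove glycans before adding phosphatase and cofactors. If the double digest merges the pair seen with PNGase F alone, without losing signal, spend week two confirming phosphorylation on a Phos-tag gel of deglycosylated material. Pursue the furin mutant only if the gap survives complete digestion with both enzymes.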